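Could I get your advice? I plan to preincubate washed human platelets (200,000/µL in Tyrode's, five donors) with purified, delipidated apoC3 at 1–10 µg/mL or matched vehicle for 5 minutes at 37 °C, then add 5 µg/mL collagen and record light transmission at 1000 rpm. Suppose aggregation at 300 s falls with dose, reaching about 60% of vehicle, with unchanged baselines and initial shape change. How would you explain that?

I start with what else the apoC3 could do. Stripped of lipid, its amphipathic helices will seek a surface, so could it simply damage the platelets? At about 8.8 kDa, your top dose is roughly 1 µM, around a tenth of the usual total plasma concentration, although most circulating apoC3 is bound to lipoproteins. Some membrane binding is plausible, but losing 40% of the response through toxicity would require substantial injury within five minutes. That should alter baseline transmission through lysis or swelling, or weaken shape change, which needs intact membranes, calcium signalling and ATP. You see neither, so I think toxicity is unlikely.

Next I consider what comes with the protein. Residual solvent, denaturant or salt could inhibit platelets, but the matched vehicle covers the buffer, and a purified protein diluted this far should contribute little else. Tyrode's, the cuvette and stirring are common to both arms.

Could apoC3 coat the collagen and hide it from its receptors? Their mass concentrations are comparable, but substantial masking should delay or blunt the initial shape change. Since shape change needs less stimulation than aggregation, slight masking remains possible, though it is not my leading explanation.

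I would read this as real, dose-dependent, partial inhibition of collagen-induced aggregation by apoC3, about 40% at the top dose. The platelets still sense collagen, so the likeliest effect is on amplification through secretion and thromboxane, or on integrin αIIbβ3 activation and fibrinogen binding. Measuring ATP release and PAC-1 binding would help locate the step.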